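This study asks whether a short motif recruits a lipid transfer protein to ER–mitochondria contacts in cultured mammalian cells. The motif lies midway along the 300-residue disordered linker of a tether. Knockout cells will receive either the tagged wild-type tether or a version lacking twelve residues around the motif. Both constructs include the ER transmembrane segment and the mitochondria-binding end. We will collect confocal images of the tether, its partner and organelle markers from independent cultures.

Hastily attributing any lost recruitment to a collapsed tether would discard a valid result. That risk arises when deleting an anchor leaves a long linker free, as in yeast Ist2. Our deletion is internal and preserves both anchors, so we will use the standard analysis. We will compare the partner's contact-to-cytosol intensity ratio between constructs, treating cultures as replicates, and read a decrease as evidence that the motif aids recruitment. Because the anchoring evidence concerns one tether and laboratories' results differ, we will confirm comparable tether brightness and localization in the same images.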